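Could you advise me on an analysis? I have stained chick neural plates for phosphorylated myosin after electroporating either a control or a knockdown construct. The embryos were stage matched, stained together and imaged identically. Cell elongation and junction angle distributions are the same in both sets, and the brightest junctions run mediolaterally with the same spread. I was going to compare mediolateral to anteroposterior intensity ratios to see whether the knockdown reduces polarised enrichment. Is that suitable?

Yes, use that ratio. It becomes ambiguous when unequal pulling leaves myosin-rich junctions better aligned with the axis in one group, mimicking extra recruitment. Your groups have matching orientations, including the brightest junctions, so that explanation is excluded.

Apply identical angle bins to background-subtracted images, calculate one ratio per embryo, and report the group difference with its confidence interval. Read a reduction as weaker polarised enrichment.

Whether force itself recruits myosin remains disputed across systems, so test that directly in the neural plate before proposing it as the mechanism.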